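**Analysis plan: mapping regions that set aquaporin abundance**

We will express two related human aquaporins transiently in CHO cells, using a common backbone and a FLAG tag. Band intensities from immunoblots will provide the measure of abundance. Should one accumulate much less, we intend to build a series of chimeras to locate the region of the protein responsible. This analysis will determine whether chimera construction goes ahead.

**Rationale.** Mapping assumes that the difference belongs to the proteins. A single backbone cannot establish this, because it may limit one relative much more than the other. In rat 832/13 cells, the wide gap between human G6PC1 and G6PC2 closes on moving from pcDNA3.1D to pJPA5. Chimeras built around such a gap could map something that matters only in one construct.

**Design.** Both parent aquaporins will also be cloned into a second, high-expression vector with their tags unchanged. The four plasmids will be transfected side by side at our routine dose and at one quarter of it, each from at least two preparations.

**Quantification.** We will blot serially diluted lysates and normalize bands within the linear range to loading. For every vector and dose, the gap will be the more abundant parent's signal divided by the other's.

**Decision.** A smaller gap at both doses will be reported as vector-dependent, and we will adopt the better vector and shelve mapping of the original gap. A reduction confined to the routine dose will be treated as a suspected ceiling. If the gap persists, we will measure mRNA and turnover, and build the chimeras if those point to the proteins.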